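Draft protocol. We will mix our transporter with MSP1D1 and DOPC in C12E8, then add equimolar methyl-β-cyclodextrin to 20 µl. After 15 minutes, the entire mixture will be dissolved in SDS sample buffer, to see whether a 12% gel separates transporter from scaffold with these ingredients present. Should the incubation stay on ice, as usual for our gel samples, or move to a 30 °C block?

Comments. Rapid detergent removal in the cold can spoil an assembly, probably because the parts cannot rearrange in time. With cyclodextrin, even fluid DOPC gives fewer and less uniform discs, which is why preparations get 10–15 minutes at 30 °C before chilling.

That matters only if the particles survive to be used or measured. Here SDS will dismantle good and bad discs alike, and nothing is spun out or fractionated beforehand. Assembly may well be poor, but the same molecules will enter the lane, so ice is fine.

1. Combine the components on ice and mix in the cyclodextrin.
2. After 15 minutes, add SDS sample buffer to the whole tube.
3. Run the gel, stain it, and inspect the separation of the bands.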